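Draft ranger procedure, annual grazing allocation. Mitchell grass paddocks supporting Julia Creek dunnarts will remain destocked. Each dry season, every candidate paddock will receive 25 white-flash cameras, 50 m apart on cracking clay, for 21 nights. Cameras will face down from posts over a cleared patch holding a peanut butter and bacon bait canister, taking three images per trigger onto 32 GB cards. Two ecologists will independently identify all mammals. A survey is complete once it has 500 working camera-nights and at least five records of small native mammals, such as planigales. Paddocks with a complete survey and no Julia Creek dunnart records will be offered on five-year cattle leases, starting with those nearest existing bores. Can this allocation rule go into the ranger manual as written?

A dunnart must first encounter a camera. Twenty-five cameras at 50 m spacing form a square 200 m across, about four hectares, or a line 1.2 km long. Mitchell grass paddocks typically cover hundreds to thousands of hectares. Even allowing for nightly movements, most of a paddock's animals could never meet the array. Placement on cracking clay helps, but this species is patchy and its numbers vary with rainfall, so an occupied paddock could have an empty grid in a given year.

An animal that does arrive must trigger a usable image. Bait, a cleared background and a downward camera suit small mammals. Full cards or flat batteries are covered by requiring 500 working nights out of a possible 525. The image must then be named correctly, and although stripe-faced dunnarts are similar, white flash, three frames and two independent ecologists are reasonable protection.

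The records then pass to the completeness test. Five native mammal records show that the equipment can detect small animals, but all five could come from one planigale. They say nothing about dunnarts elsewhere in the paddock. Nevertheless, the final step converts that local blank into five years of grazing, with a risk to the cover and soil cracks on which any missed population depends. Annual surveys offer little remedy once a lease is signed.

The rule should not enter the manual as written. That judgment is firm, although the actual miss rate is unknown. A blank survey should be recorded as “not detected” and leave the paddock destocked. Leasing should require blank results from grids spread across the paddock's suitable habitat in more than one year, with the necessary effort set by how reliably the same method finds dunnarts in paddocks known to be occupied.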